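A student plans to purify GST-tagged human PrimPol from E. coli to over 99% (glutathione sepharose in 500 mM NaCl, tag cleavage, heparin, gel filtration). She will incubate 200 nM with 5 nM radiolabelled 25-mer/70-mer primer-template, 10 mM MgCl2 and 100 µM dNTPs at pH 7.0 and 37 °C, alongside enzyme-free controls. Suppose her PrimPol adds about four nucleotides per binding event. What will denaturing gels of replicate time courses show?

Four nucleotides per binding event limits each visit, but not the final product length. Enzyme is in fortyfold excess over DNA and there is no trap, so released primers can be bound and extended repeatedly.

The 500 mM NaCl would weaken DNA binding if carried over, but later purification and dilution should remove most of it. Magnesium supports PrimPol less efficiently than manganese, yet 10 mM with 100 µM dNTPs is adequate for primer extension.

A trace of E. coli polymerase deserves consideration, because even 0.1% would be 0.2 nM and enzyme-free controls would miss it. However, high-salt affinity capture disrupts DNA-mediated carryover, and two further columns make significant contamination unlikely. A catalytically inactive PrimPol purified identically would confirm the attribution.

The gels should show a ladder at single-nucleotide spacing, beginning a few bases above the 25-mer and moving upward as the primer band fades. Given enough time, products should approach or reach the full 70 nucleotides, requiring roughly eleven binding events, with some sequence-dependent pauses. Enzyme-free lanes will remain at 25. There will be no fixed stop at 29, and measuring the four-nucleotide processivity would require a trap or a large DNA excess.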